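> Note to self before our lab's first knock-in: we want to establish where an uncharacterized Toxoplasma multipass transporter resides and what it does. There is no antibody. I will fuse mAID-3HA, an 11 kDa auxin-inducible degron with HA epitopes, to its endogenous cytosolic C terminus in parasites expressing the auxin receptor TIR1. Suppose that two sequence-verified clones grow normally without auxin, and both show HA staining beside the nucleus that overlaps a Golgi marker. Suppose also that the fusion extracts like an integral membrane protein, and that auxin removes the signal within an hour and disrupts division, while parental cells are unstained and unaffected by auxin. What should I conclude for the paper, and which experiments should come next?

It looks like a Golgi transporter needed for division, so let's see whether each half of that holds. Auxin toxicity does not explain the phenotype, because the parental cells are unaffected. A stray mutation is unlikely in two clones, provided they arose independently. The unstained parent and the loss of signal with auxin also show that the staining belongs to the fusion.

But would the untagged protein be in the same place? Cytosolic tails of membrane proteins often carry sorting signals, and you have attached 11 kDa to this one. A transporter bound for the plasma membrane or a secretory organelle could be held up in the Golgi. It would still extract as an integral membrane protein and still be degraded, and both clones would agree because they carry the same tag.

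Doesn't normal growth rule that out? It is the strongest objection, since a protein needed for division must be working somewhere. Yet a small fraction reaching the true destination might support growth while remaining too faint to see. Auxin would remove that fraction too, giving exactly your division defect. So the results show that enough fusion is functional, without showing that the visible pool is the functional one. Golgi residence may well be right, but mislocalization is a live risk, and it would misdirect every subsequent search for a substrate.

What would separate the two is a differently built allele. I would put a single small epitope at the endogenous locus, in a poorly conserved loop or at the N terminus if topology permits, leaving the C terminus native. If those parasites grow normally and show the same Golgi overlap, residence becomes convincing. If they show another location, the original assignment is in doubt, while the depletion result still stands.

For now, write with confidence that depleting this integral membrane protein disrupts division, and that its C-terminal mAID-3HA fusion is detected at the Golgi. The defect could be indirect, and transport activity remains untested. Make the second allele next, before investing in Golgi-specific experiments or putting the Golgi in your title.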